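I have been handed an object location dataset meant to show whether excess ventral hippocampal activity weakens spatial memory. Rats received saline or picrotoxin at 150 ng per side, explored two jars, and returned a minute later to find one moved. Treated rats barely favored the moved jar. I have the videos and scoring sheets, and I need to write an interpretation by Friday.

Flat preferences can arise when rats are unwell or barely inspect the jars. This supposedly subconvulsive dose, and even 100 ng, can reduce sampling and cause seizure signs in most rats without added stress. Those are my leading explanations. Laboratories report mixed results, so I must check our videos. I will score wet dog shakes, twitching and convulsions, compare sample exploration between treatments, and see whether the deficit persists without either problem. Nor can I assume that one minute bypasses the hippocampus, since dorsal inactivation can impair object recognition at that delay.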